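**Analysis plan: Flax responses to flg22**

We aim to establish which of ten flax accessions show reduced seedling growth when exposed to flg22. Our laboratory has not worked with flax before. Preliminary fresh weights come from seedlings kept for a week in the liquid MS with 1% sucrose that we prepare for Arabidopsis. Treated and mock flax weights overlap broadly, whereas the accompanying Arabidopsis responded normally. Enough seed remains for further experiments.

We will classify no accession until we have tested whether the response depends on sucrose. At 1%, sucrose can mask flg22 growth inhibition in poppy. That evidence is limited and may not extend to flax, but our Arabidopsis control cannot settle the matter because it responds with sugar present.

A subset of accessions will receive water or 5 µM flg22 in both 0% and 1% sucrose. MS strength and the replacement schedule will be identical throughout. Each combination will include at least eight seedlings, and the pilot will be repeated independently.

The outcome will be percent inhibition, defined as 100 × (1 − mean peptide weight / mean water weight) within accession, medium, and repeat. We will screen all ten accessions in whichever medium supports healthy controls and reproducible inhibition, without requiring an effect as large as that in Arabidopsis.

If inhibition emerges only without sucrose, the preliminary negatives will be reported as medium-dependent. If neither medium reveals it, we will measure the leaf-disc reactive oxygen burst before drawing conclusions about flax.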